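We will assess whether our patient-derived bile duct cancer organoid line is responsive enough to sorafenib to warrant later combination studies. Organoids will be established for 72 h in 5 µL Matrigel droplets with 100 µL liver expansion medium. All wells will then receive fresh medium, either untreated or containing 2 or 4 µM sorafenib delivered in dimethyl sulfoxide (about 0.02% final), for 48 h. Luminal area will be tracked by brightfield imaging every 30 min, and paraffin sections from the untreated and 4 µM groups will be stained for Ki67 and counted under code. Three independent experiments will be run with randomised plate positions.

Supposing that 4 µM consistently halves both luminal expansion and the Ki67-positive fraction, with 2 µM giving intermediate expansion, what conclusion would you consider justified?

Let's start with what differs between our wells. The treated ones receive both sorafenib and DMSO, while the controls receive neither, so the solvent could in principle contribute. But 0.02% is only about 3 mM, and growth effects in cultured cells generally need several tenths of a percent or more. Our line would have to be extraordinarily sensitive for that to halve proliferation. If DMSO is the same at both doses, the graded response also points to the drug. We can add a vehicle well next time, but its absence doesn't undermine this result.

Next, we should ask whether size means what it would in a solid spheroid, where volume roughly follows cell number. Our organoids are hollow, so slower expansion could reflect reduced fluid secretion. That would matter if area were our only readout. However, Ki67 is scored per nucleus, independently of lumen size, and it halves too. Ki67 can linger in recently arrested cells, but that would tend to understate the effect.

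Then we have exposure. Sorafenib is very heavily protein-bound in plasma, so 4 µM in a low-protein medium may supply considerably more free drug than the same total concentration in a patient. That limits clinical extrapolation, but it doesn't affect our decision about further culture experiments.

We can therefore conclude that sorafenib reproducibly and partially inhibits proliferation in this line at 4 µM over 48 h, with a dose-related reduction in expansion, and that combination studies are warranted. A roughly half-maximal effect is useful because it leaves room to see what a partner drug adds. We would carry 2 and 4 µM forward within a wider dose matrix, without yet claiming cell killing, a particular kinase mechanism or benefit to the patient.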